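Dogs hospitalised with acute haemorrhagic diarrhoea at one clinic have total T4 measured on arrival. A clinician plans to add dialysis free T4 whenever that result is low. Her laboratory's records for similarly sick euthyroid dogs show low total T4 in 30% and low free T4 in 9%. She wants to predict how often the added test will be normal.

Illness lowers total T4 in a fraction t and free T4 in a fraction f. If the second group lies within the first and high results are rare, t − f have low total but normal free T4. Their share is (t − f)/t = 1 − f/t, here 70%, against the pooled 91%.

She should verify this against her laboratory's subgroup counts, because measurement conditions matter and the limited evidence varies, without explanation, from about 40% to nearly 100%. Since illness alone produces low results, she should retest after recovery, two to four weeks after discharge, before diagnosing hypothyroidism.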